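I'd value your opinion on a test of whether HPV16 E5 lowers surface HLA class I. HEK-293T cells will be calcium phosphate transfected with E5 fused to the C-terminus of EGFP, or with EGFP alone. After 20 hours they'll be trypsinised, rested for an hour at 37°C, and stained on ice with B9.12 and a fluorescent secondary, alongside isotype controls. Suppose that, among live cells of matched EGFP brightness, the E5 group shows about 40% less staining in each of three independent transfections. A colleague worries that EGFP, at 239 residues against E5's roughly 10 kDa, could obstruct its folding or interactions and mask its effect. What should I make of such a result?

The colleague's concern is physically reasonable, since EGFP is nearly three times the size of E5 and could hinder some of its contacts. However, obstruction would tend to weaken or abolish an effect. It would matter greatly if staining were unchanged, but it cannot readily explain a reproducible 40% fall. At most, it suggests that untagged E5 might give a different, possibly larger, reduction.

A more relevant question is whether the fusion could produce an effect of its own. EGFP alone is soluble, whereas the fusion accumulates in the endoplasmic reticulum and Golgi membranes, so matched brightness does not mean matched burden on the secretory pathway. To explain the result, that burden would have to remove nearly half the surface class I from living cells within 20 hours. This is conceivable in the brightest cells, but is less likely at moderate expression, and the reduction agrees with the known ability of E5 to retain class I inside the cell. Comparing dim and bright gates in the existing data would be informative, while staining an unrelated surface protein would support any further claim of selectivity.

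Trypsinisation could also alter surface staining, but folded class I is fairly resistant to brief trypsin treatment, and both groups receive the same digestion and recovery. Only a large difference in susceptibility between the groups could create the result, and there is little reason to expect one.

The result should therefore be taken as good evidence that EGFP-E5 lowers surface HLA class I by about 40% in these cells, supporting the proposed activity of E5. The tag has evidently not masked that activity. The figure applies to this construct and time point, and does not establish the mechanism or the size of the effect at natural E5 levels in keratinocytes.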